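Dear colleague,

Staining for MYO7A is supposed to tell ear researchers how many hair cells survive cisplatin. At high doses, however, the protein almost vanishes from cells that are still there, probably because its synthesis stops, and survivors are recorded as dead.

Likewise, brain immunologists pick out microglia by surface CD11b. In mice that develop without the actin regulator Arp2/3 in these cells, a subset turns dim, nobody knows why, and can fall outside the selection. Both fields risk mistaking changed cells for absent ones.

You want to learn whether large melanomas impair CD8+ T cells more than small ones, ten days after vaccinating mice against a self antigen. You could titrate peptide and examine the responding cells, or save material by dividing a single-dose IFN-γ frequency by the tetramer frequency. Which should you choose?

The second design asks a harmful environment to leave its victims recognizable. If it doesn't, they vanish from the total. Tetramer binding is your MYO7A, and it can fail in these tumors, probably because receptors are too few or too weak. Large tumors could then appear gentler simply by hiding more cells.

Please titrate. Tetramer can miss more cells here than IFN-γ staining does, so it is an unsafe denominator. Make tenfold dilutions from 1 µg/mL, confirm a plateau, and divide each response by that sample's top-dose value. Strong peptide reveals even impaired cells, so look for their defect in lower responses at intermediate doses, dimmer IFN-γ and less CD107a exposure.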